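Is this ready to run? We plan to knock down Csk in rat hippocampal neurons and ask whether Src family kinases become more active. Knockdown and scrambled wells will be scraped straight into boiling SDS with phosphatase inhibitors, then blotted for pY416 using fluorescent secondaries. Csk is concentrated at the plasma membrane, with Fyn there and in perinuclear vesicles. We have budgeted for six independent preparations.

Losing phosphate during harvest is the usual concern, but boiling SDS with inhibitors covers it. What catches my eye is that one number will represent two regions with different reasons to respond. Whatever stays constant, or moves the other way, eats into the apparent effect. Seedlings transferred to the herbicide fluridone gain branches on existing root and make fewer on new growth, so a whole-root count can miss both changes.

For you, the regions are the membrane and the vesicles. I have no reason to expect opposite responses, but steady vesicular kinase could mute a membrane increase and make Csk seem dispensable.

In mouse cortical neurons, Csk knockdown can raise activation near the membrane with almost no change in lysate pY416, probably through such dilution. In your cells that remains a suspicion, so pilot a surface pull-down first. Expose intact cultures to 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C and quench with glycine. Keep the inhibitors, but use cold 1% Triton X-100 without SDS, allowing kinases to co-purify on streptavidin. Blot pull-down and input together. If knockdown raises their pY416 ratio, adopt the pull-down. If both signals rise proportionally, your lysate plan will do.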